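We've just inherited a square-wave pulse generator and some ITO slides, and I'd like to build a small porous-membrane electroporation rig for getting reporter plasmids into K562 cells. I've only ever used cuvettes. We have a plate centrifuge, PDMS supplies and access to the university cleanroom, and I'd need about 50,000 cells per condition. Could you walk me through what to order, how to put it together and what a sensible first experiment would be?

I would build a PDMS well with a track-etched membrane floor, resting on a drop of DNA on ITO, with a second electrode on top. The pores focus the field, so tens of volts suffice, and you only need the cleanroom to coat the membranes.

1. Order hydrophilic track-etched polycarbonate membranes with 100 and 200 nm pores, 5 mm biopsy punches, platinum wire, copper tape and an endotoxin-free GFP plasmid of about 4 to 5 kb. Borrow an oscilloscope to confirm that the generator delivers 10 to 50 V under load.
2. Have some 200 nm membranes coated with about 12 nm of alumina by atomic layer deposition at 90 °C. Cells pulsed within minutes of spinning can take up very little plasmid on polycarbonate, whether bare or coated with fibronectin or the usual wetting agent, polyvinylpyrrolidone. Alumina probably helps them adhere and seal sooner. K562 barely adhere, so keep some membranes as supplied to check the benefit.
3. Cast PDMS at 10:1, about 4 mm thick, cure it and punch wells. A 5 mm well holds 50,000 K562 cells comfortably in one layer.
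4. Stamp the underside in a very thin film of uncured PDMS, lay it on the membrane and cure at 65 °C for two hours or more. Excess glue blocks pores. Leak test, sterilise with 70% ethanol and rinse well.
5. Find the conductive ITO face with a multimeter, attach copper tape away from the liquid, and add spacers about 0.2 mm thick.
6. Load washed, log-phase cells in 50 µl of Opti-MEM. Spin at 150 g for five minutes, with the wells supported in a plate on a film of medium.
7. Blot the underside and lower it onto 10 µl of plasmid at 200 ng/µl, avoiding bubbles. Fix a platinum loop in the liquid about 2 mm above the cells. Make the ITO negative, so DNA moves upwards.
8. Start with 200 µs pulses at 20 Hz for 20 seconds. Compare 0, 20, 30 and 40 V in duplicate on 200 nm membranes with and without alumina, then transfer the cells to warm complete medium.

Read GFP, viability and live cell counts at 24 to 48 hours, alongside your usual cuvette protocol, which remains the better option for millions of cells.

If nothing expresses, pulse with propidium iodide underneath and the polarity reversed, since the dye is positively charged. No uptake suggests poor contact or an electrical fault, while uptake without GFP calls for more DNA or longer pulses. If survival is poor, try the smaller pores. Replace ITO that turns brown, as it loses conductivity.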